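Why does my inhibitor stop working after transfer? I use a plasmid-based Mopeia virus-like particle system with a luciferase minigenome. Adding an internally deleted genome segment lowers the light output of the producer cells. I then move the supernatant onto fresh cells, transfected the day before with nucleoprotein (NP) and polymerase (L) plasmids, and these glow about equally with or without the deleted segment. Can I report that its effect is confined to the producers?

Best answer: Your recipient cells have been given extra NP and L. A deleted genome probably interferes by competing for those proteins, so a generous supply can hide its effect, even when less minigenome was packaged.

Repeat the transfer with untransfected recipients as your primary readout, using nanoluciferase if you need more light. Split each supernatant between those cells and a set given NP and L. Within each set, divide the signal with the deleted segment by the signal without it. A ratio below one in untransfected cells and near one in supplemented cells means that the helpers were masking inhibition.

First confirm that the control signal in untransfected cells clearly exceeds the background from producers lacking L, and that it drops when you dilute the supernatant. If you cannot get a signal without helpers, scale them to well area, titrate them, and repeat the dilution check before believing a negative result.

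The evidence for masking is limited to a Tacaribe virus system, so your paired plates will tell you whether it applies to Mopeia.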